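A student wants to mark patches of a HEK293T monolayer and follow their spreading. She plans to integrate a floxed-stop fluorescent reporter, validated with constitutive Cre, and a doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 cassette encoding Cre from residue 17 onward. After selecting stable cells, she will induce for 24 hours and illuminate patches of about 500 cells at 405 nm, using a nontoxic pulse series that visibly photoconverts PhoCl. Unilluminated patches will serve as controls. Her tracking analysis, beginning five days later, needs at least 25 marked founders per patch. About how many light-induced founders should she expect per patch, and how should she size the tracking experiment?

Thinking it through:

She needs 25 of 500 cells, or 5%, to recombine because of the light. The constitutive Cre test shows that the reporter works, and starting at residue 17 should leave Cre active, so neither worries me much. The uncertain step is getting enough free enzyme from one exposure.

Visible photoconversion shows that the chromophore has changed, but the fragments must still separate, and that is incomplete. Cre also has to shed both ERT2 domains to be fully released. If each side comes away 10 to 30% of the time, only 1 to 9% of molecules are freed, and the rest remain at least partly restrained. Recombination then needs four Cre molecules assembled on two loxP sites, so it can fall steeply at low concentration. Transient transfection can compensate with abundant protein and many reporter copies. Her integrated system probably has far less of both, and the released pool is diluted with each division.

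Background has the opposite advantage, since it accumulates throughout selection and induction and is inherited. Doxycycline control and two ERT2 domains should keep it low, but even 1% gives five marked cells per patch. Five days also allows several doublings, so five founders could produce well over 25 fluorescent cells and look like success.

My planning expectation is therefore close to zero light-induced founders, perhaps a handful per patch. That number is a judgment, but I think falling short of 25 is more likely than reaching it.

She should not size the tracking experiment yet, and adding patches will not fix a per-patch minimum. I would first pilot about six illuminated and six dark patches, imaging daily to count independent founders, with a 4-hydroxytamoxifen well to show that the cassette supplies functional Cre. If the excess over dark is not comfortably above 5%, she should change the marking system before scaling up.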